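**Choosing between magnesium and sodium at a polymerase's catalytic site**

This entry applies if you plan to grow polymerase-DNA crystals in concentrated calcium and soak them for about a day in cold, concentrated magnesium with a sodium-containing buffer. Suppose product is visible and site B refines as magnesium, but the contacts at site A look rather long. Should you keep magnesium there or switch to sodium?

Refine both, and add a third model in which calcium and magnesium share site A. Long contacts fit calcium as well as sodium, and calcium from the growth solution can remain the major occupant after soaking. This has been seen only through occupancy refinement in one crystal form of human polymerase lambda, so treat it as something to rule out in other crystals. Product and a magnesium-filled site B do not rule it out.

Use loose metal-oxygen restraints, check B-factors against neighboring atoms, and read the distances together with the difference map from the magnesium model.

- If distances are near 2.1 Å and there is no positive peak, retain magnesium.
- If they are near 2.4 Å and there is no positive peak, inspect an anomalous difference map. Choose sodium if the site is blank while sulfur or phosphorus is clear. If those controls are also blank, collect at a longer wavelength.
- If they are long and there is either a positive peak or an anomalous one, add calcium and refine its occupancy.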